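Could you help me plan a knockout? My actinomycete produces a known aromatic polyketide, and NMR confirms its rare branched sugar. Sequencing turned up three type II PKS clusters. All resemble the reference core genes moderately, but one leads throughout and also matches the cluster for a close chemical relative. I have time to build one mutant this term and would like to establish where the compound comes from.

Let the sugar choose your target. Core rankings chiefly measure kinship, and the producer may trail throughout without matching any chemical relative.

Search the genome by tblastn with characterized enzymes for that sugar. If a lower-ranked cluster contains the full set, a glycosyltransferase and a complete minimal PKS, assume for now that it makes both backbone and sugar. The leader then needs no role.

This lightly tested approach has not worked for everyone, so check it by deleting that cluster's ketosynthase, looking for product loss, and restoring production by complementation.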